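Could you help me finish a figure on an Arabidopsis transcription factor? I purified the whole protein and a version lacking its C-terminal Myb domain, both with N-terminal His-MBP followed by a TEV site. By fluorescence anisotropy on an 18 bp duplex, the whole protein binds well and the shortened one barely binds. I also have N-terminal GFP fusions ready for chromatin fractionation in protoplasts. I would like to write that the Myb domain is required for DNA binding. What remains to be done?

First repeat the comparison with MBP removed and with longer DNA, because either change could reverse your conclusion.

Sharing a tag does not guarantee a fair comparison. Suppose MBP obstructs a second DNA-binding surface near the N-terminus. The whole protein still holds on through its Myb domain and looks healthy, while the truncation loses its only remaining contact. You would blame the deletion for all of that loss.

1. Predict DNA-binding residues along the entire sequence, including both ends, and keep future tags away from likely patches.
2. Cleave both proteins with TEV, then remove the His-MBP, protease and uncut fusion. If cleavage fails, make both with C-terminal tags to compare with your present pair.
3. Titrate tagged and cleaved proteins, in replicate, against about 1 nM labelled duplexes of 20, 40 and 60 bp in the same buffer and with matched GC content. Short DNA can hide a contribution that needs room for several contacts, and longer DNA also helps expose dye effects.
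4. At each length, calculate R = KD(truncated)/KD(full-length). Divide tagged R by untagged R. A departure from one beyond replicate error means that MBP changes the deletion's effect.
5. In protoplasts, add C-terminal GFP fusions of both proteins, or detect untagged versions with an antibody against a shared region. Equal expression and nuclear localization cannot rule out interference.
6. Check oligomeric state, for example by SEC-MALS, since the deletion might also disrupt a dimer.

Write "required" only if binding disappears whatever the tagging and duplex length. If it weakens, write "contributes", and if the pairs disagree, trust the cleaved one. Should you stop at the current data, limit the claim to these fusions and say that tag interference remains possible. Evidence on how often this happens is thin, so your cleaved pair is the way to find out.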